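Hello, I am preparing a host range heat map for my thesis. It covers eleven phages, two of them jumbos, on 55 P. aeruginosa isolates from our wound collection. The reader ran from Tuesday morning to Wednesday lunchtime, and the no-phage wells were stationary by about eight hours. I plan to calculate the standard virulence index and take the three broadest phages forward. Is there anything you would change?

I would change where the integration ends. The standard index ignores everything after your eighth hour, yet certain jumbo phages only start clearing cultures after controls are stationary. You could lose one of your best three that way. Fill the heat map with AUC(infected)/AUC(same-isolate control), taking both areas under the curve from 0 to 24 hours. Treat values under 0.8 as hits, once you know control noise cannot reach that. Show speed in another panel, as the earliest time the cumulative ratio is under 0.8. Not every jumbo need be late, so look at your curves.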